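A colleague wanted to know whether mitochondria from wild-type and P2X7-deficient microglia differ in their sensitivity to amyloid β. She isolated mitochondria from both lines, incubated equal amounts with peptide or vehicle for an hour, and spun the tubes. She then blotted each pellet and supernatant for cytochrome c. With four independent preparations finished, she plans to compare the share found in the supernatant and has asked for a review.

A soluble fraction reports cytochrome c release faithfully only if the released protein stays in it. Intact microglia treated for many hours appear to export cytochrome c in microvesicles, with loading that depends on P2X7. Discarding their medium can therefore shrink or reverse a difference between lines. Such experiments call for measuring mitochondrial loss against each line's untreated control and collecting the vesicles, even when LDH leakage is low.

Here, however, the mitochondria were isolated before treatment. There were no cells to shed microvesicles, and no culture medium carried released protein away. Her pellet and supernatant together represent the whole reaction, so her planned calculation is right. She should finish it as follows.

1. Confirm that the cytochrome c bands lie within the linear range of detection, and subtract the background.
2. Scale each band by the proportion of its fraction that was loaded, giving the total supernatant signal S and pellet signal P for each tube.
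3. Calculate the percentage released as 100 × S/(S + P).
4. Subtract the value for the matching vehicle tube from the same line and preparation. This allows for leakage caused by isolation and handling.
5. Take the difference between the two lines within each experiment, and report its mean in percentage points, with a confidence interval across the four independent preparations.

The ordinary quality checks still apply. A membrane marker such as COX IV should remain in the pellet, and S + P should be similar in peptide and vehicle tubes. She should also show the vehicle values, since high background release would suggest damaged preparations.

She needs no vesicle collection or change of endpoint. The analysis can go ahead, with its conclusion stated for isolated mitochondria exposed directly to the peptide.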